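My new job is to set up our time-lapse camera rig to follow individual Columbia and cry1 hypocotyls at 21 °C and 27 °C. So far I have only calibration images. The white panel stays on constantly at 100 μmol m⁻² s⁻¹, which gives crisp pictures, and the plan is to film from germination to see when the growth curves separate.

These curves arise from light and temperature acting together, and at this brightness CRY1 masks young seedlings' warm response. Filming as planned would barely separate Columbia's curves, so I must settle intensity, schedule and photoperiod jointly. I can dim to about 10, or keep 100 and warm half the plates for four days after four cool days. Either should strengthen Columbia's percent response and move cry1 from above it to below. Bright 8-hour days can also work from germination, but require dark nights. Since support for these settings is limited, I will film both genotypes at several intensities first.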